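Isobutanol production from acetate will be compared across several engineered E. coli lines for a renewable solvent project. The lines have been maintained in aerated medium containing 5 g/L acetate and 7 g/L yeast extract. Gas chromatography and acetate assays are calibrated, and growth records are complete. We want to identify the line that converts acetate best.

Ranking raw titers could reward making solvent from yeast extract, and correcting them might leave almost nothing to rank. Screening will instead use buffered, defined acetate medium with vitamins and about 0.9 g/L aspartate, supplied only at inoculation. We will include a background lacking ldhA and adhE, which may help even aerobically. Each line's score will be its isobutanol titer minus that of its acetate-free twin, divided by acetate used. These conditions are borrowed from diol production, so we will first vary aspartate from zero upward and verify that isobutanol keeps accumulating after aspartate is gone.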